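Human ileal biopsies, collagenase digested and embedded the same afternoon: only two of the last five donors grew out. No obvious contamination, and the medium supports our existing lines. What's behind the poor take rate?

Most likely too few intact crypts are reaching the gel. Ileal biopsies can be mostly villus or lymphoid tissue, and collagenase can leave crypts trapped or reduce them to poorly surviving single cells. Two of five is a small sample, but you should manage most donors.

Ask for four to six biopsies, away from ulcers and Peyer's patches, straight into cold medium. Check the digest every five to ten minutes, stop when crypt fragments appear, and avoid fine strainers. Alternatively, use 5 to 10 mM EDTA for 30 to 45 minutes on ice, then pipette firmly. Coat plastics with BSA and plate roughly 100 to 200 crypts per 25 µl dome.

The next suspect is marginal Wnt activity, which established lines can tolerate better than fresh tissue. Use a fresh batch of 50% Wnt3a conditioned medium or about 0.5 nM surrogate, with 10 µM Y-27632 and 2.5 µM CHIR99021 for the first two or three days. Also check whether the failures were inflamed or waited longer before chilling.

Photograph at plating and on days one and three. Few crypts at the start indicates sampling or isolation, crypts that never seal suggest damage, and cysts that form and stall implicate the medium. Split the next donor between your current and boosted media, and keep sparse wells for two weeks, since a few cysts can found a line.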